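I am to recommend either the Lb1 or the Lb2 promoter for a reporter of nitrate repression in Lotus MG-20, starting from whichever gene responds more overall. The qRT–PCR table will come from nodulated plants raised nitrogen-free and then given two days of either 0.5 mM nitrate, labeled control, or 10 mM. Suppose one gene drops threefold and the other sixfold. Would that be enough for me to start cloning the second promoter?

My choice rests on two ratios, so I need to look at their denominators. Both come from nitrate-treated nodules. In this line, two days at 0.5 mM can already take away something like one-third to two-thirds of a leghemoglobin transcript, and the share varies by gene.

For each gene, the total fold drop equals the drop from 0 to 0.5 mM multiplied by the drop from 0.5 to 10 mM. The table gives me only the second factor. If the first factors were 3 and 1.5, both genes would fall ninefold overall. My apparent loser might simply do more of its responding at the low dose. I can't fill in those factors by guessing.

I need same-age plants given 0, 0.5 or 10 mM KNO₃, or 10 mM KCl, for two days. I'll use primers that separate Lb1 from Lb2 and normalize to the geometric mean of ubiquitin and eIF4A. The cloning will wait until I have ranked the genes against 0 mM.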